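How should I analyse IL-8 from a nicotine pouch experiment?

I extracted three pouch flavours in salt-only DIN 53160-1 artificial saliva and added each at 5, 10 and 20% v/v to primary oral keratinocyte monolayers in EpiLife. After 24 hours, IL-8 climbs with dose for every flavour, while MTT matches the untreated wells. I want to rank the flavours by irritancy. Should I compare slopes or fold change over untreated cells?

Best answer: Neither works yet, because your saliva dose rises with your pouch dose. In these monolayers, 5–20% protein-free saliva alone can raise IL-8 dose-dependently, up to roughly 15-fold, with normal MTT.

First run blank saliva at 1, 2.5, 5, 10 and 20% against medium for 24 hours. Assay supernatants neat, 1:5 and 1:25. Divide each blank by the medium control, and keep the highest percentage inside a tolerance set beforehand from control variability. Do this for every endpoint.

If nothing passes, extract in medium or change model. Three-dimensional tissues tend to show no consistent IL-8 rise, although their IL-6 can fall. Simply switching to saliva with mucin and enzymes is unreliable, since that also raises epithelial IL-8. Choose recipe, percentage and model together.

Then repeat with equal total saliva at every dose, and rank flavours by extract divided by matched blank. Report concentrations and the blank's own effect too. The evidence for these magnitudes is thin, so check other donors, and confirm that a known inflammatory stimulus still works in your vehicle.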